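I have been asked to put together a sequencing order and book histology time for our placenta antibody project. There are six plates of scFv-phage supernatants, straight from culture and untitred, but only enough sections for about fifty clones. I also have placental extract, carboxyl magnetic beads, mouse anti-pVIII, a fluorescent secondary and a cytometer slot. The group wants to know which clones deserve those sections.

My shortlist depends on what makes a bead bright. Anti-pVIII sees any phage coat, including phage that have merely stuck to the surface. If I wash away free phage and then stain, as I normally would, I could spend our sections on the best producers.

So the important choice is to leave the free phage in while the primary binds. That feels wasteful, but they probably soak up spare antibody that would otherwise label stuck phage, and then take it away in the wash. Binders can still give enough signal.

That mechanism is untested and the evidence comes from one system, so I need a check first. I will dilute phage lacking scFv from 10^8 to 10^10/mL, wider if our yields might fall outside that, and stain with and without the early wash. I want whichever background is flattest and least variable. If I can borrow a known binder, it will show whether competition dims positives too much. Raising the antibody concentration would mean checking again.

Assuming the check favours leaving the phage in, I will proceed as follows.

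1. I will couple the extract covalently to 300 nm beads and confirm that antibodies to known placental proteins bind.
2. I will incubate 40 µL of beads, carrying about 200 ng of protein, with 100 µL of supernatant overnight at 4°C.
3. I will add anti-pVIII straight in at 1 µg/mL, with no spin or buffer change, and shake for an hour at room temperature.
4. Only then will I spin at 8,000 × g for 10 minutes, if our plates allow, discard the liquid and wash once in PBS.
5. I will stain with secondary at about 4 µg/mL and record the geometric mean of 10,000 events.
6. I will divide by the control series average, taking two as a convenient cutoff.

Hits get titred, sequenced and tried on sections. I should not simply take the fifty brightest, since antigen abundance, yield and display all affect brightness.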